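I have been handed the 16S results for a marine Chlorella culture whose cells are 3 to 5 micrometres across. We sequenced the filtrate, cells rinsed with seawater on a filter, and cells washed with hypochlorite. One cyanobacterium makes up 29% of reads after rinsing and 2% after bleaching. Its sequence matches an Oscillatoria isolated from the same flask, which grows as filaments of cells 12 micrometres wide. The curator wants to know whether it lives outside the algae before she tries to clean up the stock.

My first reading is that the bleach removed something external. Before I write that down, I should think about when that reading fails.

A bacterium living inside algae can also lose most of its read share after hypochlorite. The treatment might damage DNA within the host, or the bacterium might replicate inside while most of its population sits outside as an infectious stage. When either is possible, I have to leave the location unresolved until someone images it.

Both explanations require a bacterium that fits inside the host. These cyanobacterial cells are 12 micrometres wide, more than twice the diameter of the largest alga. Even a short fragment of filament is too wide. The match to our own isolate ties the reads to that organism. There is therefore no internal population to overlook, and the ordinary reading stands. I do not need probes or electron microscopy for this question.

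First, I will do the routine checks that the blanks are clean, the libraries have enough reads, and the replicates agree.

Second, I will tabulate the cyanobacterium's share in all three fractions. Filaments can stay on a filter simply because they are large, so I will not claim that they are firmly attached.

Third, I will send the curator this wording: "The Oscillatoria lives outside the algal cells. It accounts for 29% of reads after rinsing and 2% after hypochlorite, and its cells are wider than the algae."

Finally, I will suggest the usual cleanup. She can streak the culture on seawater agar, pick algal colonies well away from any filaments, and regrow them. She should keep the parent stock until microscopy and another 16S test show that the new lines are free of the cyanobacterium.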